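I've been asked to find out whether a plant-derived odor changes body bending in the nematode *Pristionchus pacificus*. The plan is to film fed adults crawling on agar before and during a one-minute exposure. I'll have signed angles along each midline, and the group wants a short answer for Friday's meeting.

Reporting "unchanged" from summed absolute angles could be wrong. In food-deprived *C. elegans* crawling forward, that sum barely moves around DVA calcium peaks although undulation and turning shift oppositely. This isn't established for my species or odor, so a level total would settle nothing.

I'll get eigenworms by PCA of wild-type postures, project mean-subtracted angles, and rebuild undulation from the first two and turning from the others, then restore the means. Friday's slide will show summed absolute angles for both modes and the original posture, averaged over forward crawling before and during exposure.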